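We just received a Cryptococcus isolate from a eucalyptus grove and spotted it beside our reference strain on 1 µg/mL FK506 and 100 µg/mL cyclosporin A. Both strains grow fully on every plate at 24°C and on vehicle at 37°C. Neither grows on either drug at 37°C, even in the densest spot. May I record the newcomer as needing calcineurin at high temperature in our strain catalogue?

Yes. These drugs can understate dependence when a strain keeps growing on them, because both may leave some calcineurin active despite working in its relatives. That situation calls for deletion mutants and liquid growth curves. Your newcomer stops completely, so there is no weak response to explain. Agreement between drugs with different binding partners supports calcineurin as the relevant target, and normal growth at 24°C argues against general toxicity. Enter it as calcineurin-dependent for growth on agar at 37°C, and list the inhibitors and doses as your evidence.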